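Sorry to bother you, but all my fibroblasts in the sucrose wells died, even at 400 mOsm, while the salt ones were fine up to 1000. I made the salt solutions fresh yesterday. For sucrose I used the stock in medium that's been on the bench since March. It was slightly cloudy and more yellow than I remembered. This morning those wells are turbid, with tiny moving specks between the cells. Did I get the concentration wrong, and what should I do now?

Your sucrose stock is almost certainly contaminated with bacteria. Cloudy, yellow medium followed by turbid wells with moving specks is the classic picture, and 400 mOsm is too mild to kill fibroblasts that tolerate 1000 in salt. There's no reason to suspect your calculation.

To confirm, look at a drop of the stock at 400x for rods or cocci. Then disinfect and discard the stock and affected plates, clean the hood and incubator, and replace any medium that shared a pipette with them. Watch your parent flasks for a few days, and thaw a new vial if they turn cloudy.

Make the sucrose solutions fresh in new medium and pass them through a 0.22 µm filter. Starting from medium at about 300 mOsm/kg, roughly 34 g/L of sucrose brings you to 400. Check the higher concentrations on an osmometer, because sucrose gives more osmolality than its molarity suggests. Store the solutions at 4 °C and use them within a couple of weeks, or freeze aliquots.

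Repeat the salt and sucrose series together, with an untreated control and a cell-free well of each solution to reveal contamination. If the sucrose wells stay clear but cells still die at 400, measure that solution's osmolality and pH and recheck the dilution.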